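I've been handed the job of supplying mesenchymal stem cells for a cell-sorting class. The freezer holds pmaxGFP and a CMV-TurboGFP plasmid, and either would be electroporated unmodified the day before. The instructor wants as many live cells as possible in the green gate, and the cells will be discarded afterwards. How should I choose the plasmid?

Counting green cells would mix two things, how many express and how visible they are, and blended scores can give credit to the wrong ingredient. Disease genes, similarly, can look specially connected because of the functions they happen to serve. Here pmaxGFP's reporter gives more brightness and more positives than its relative TurboGFP, so judging backbones would call for the same insert in each.

That only misleads me if I attribute the result to the backbone or to delivery. The class needs detectably green cells, and one that clears the gate thanks to its reporter is as useful as any other.

I'll try both plasmids as they are, gate on a nonfluorescent transfection using the class sorter, and take whichever yields more live green cells.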